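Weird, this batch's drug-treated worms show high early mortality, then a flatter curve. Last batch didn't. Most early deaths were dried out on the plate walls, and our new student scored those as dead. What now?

The scoring is very likely the explanation. Worms that dry out on the wall are normally censored, and counting them as deaths inflates early mortality and flattens the fitted slope. Recode them as censored on the day they were found, in every arm, confirm that the last batch followed the same rule, and replot. If the batches now agree, you needn't discard this one. If the records don't say which worms were on the walls, treat it as unreliable and repeat it.

Next, compare wall losses between arms. An excess on the drug suggests avoidance, so check whether the stock, solvent concentration or lawn changed. Similar losses in controls point to dry plates, thin food or rough handling. Report the counts, since heavy, unequal censoring can bias the comparison. If early deaths on the agar remain high, suspect a dosing error or contamination, and test fresh stock alongside the old.

For the next run, use plates of the same age with a good central lawn and matched solvent, and start about 120 worms per arm to allow for losses. A ring of palmitic acid around the agar edge (10 mg/mL in ethanol, left to dry) discourages escapes, but use it on all plates. Give the student a sheet with separate codes for dead, on the wall, missing, bagged and ruptured, and score a few plates together.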